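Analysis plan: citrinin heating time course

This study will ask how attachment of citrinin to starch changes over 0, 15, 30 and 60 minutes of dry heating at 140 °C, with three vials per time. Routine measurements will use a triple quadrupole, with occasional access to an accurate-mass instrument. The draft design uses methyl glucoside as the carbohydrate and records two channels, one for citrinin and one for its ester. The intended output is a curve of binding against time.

A triple quadrupole produces targeted data only for the masses it is told to watch, so the curve depends on both the vial's contents and the chosen channels. With methyl glucoside, citrinin loss increases while identifiable conjugates reach trace levels at most. The draft would therefore chart disappearance without measuring binding. We will substitute starch and monitor digestion products that have lost water and carbon dioxide.

**Preparation.** Each vial will receive 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. After overnight evaporation, it will be heated uncapped for its assigned time.

**Controls.** Every time point will include starch alone, citrinin alone, and heated starch that receives the same citrinin dose immediately before digestion. The last will reveal any conjugates made during the hot enzyme treatment.

**Workup.** We will add 2 mL water and 100 µL heat-stable α-amylase and incubate for 30 minutes at 95 °C. We will then combine 200 µL cooled supernatant with 800 µL acetonitrile, spin for 10 minutes at 15,000 g, and bring the acetonitrile to 40% with water.

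**Acquisition.** Using reversed-phase separation and positive electrospray, we will record 369.15 → 207.10 as the main transition and 351.14 → 207.10 for the further dehydrated product. The disaccharide conjugate will be followed by selected ion monitoring at 531.21.

**Acceptance.** Peaks must elute ahead of citrinin, be more than double the starch-only signal, and be missing from citrinin heated alone. A 60-minute digest will go to the accurate-mass instrument to confirm 369.1544 and 531.2072 within 5 ppm.

**Decisions.** If neither samples nor late-spiked controls show peaks, we will verify detection using 20 µg citrinin and 200 µg glucose, dried, sealed and heated at 160 °C for 10 minutes. If their signals are comparable, we will first try removing free citrinin by washing before digestion. Where 369 and 531 occur predominantly in co-heated vials, we will plot the 369 response against time as a semiquantitative curve, beside its control.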